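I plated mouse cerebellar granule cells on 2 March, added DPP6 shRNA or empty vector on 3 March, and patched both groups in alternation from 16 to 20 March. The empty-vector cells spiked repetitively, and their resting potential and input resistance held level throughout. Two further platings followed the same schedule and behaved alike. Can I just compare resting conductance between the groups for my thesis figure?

Your dates put the recordings at 14–18 days after plating, and your controls show the steady resting properties and repetitive firing of mature cells. Had you patched at 8–10 days, while the neurons were still changing, you could have understated the knockdown effect even with matched controls. That does not apply here, so make the comparison as planned. Calculate G = ΔI/ΔV from small steps near rest, average each group within each plating, and plot the paired differences with their confidence interval.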